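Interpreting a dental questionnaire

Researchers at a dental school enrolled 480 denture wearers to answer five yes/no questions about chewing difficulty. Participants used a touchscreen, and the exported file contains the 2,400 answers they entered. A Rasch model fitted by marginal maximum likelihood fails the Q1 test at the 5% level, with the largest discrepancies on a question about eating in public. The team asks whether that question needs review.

Dismissing this rejection as a product of data preparation would overlook evidence against the scale. Such artefacts do arise when blanks are replaced by the likeliest answer for each person and item. The inserted values follow rigidly from the other responses, refitting fails to absorb them, and Q1 reports misfit that the analyst introduced.

Here, however, 480 people answering five questions gives 2,400 answers, and participants entered all of them. Nothing was missing or filled in, so the test has its ordinary interpretation.

Proceed with the usual item review. Group participants by total score, and compare observed and expected yes counts for each question. Examine the size and direction of the departures for eating in public. Then read its wording, since it might reflect embarrassment as well as chewing difficulty. If the discrepancy is substantial and the content supports that concern, revise or remove the question and assess the scale again, preferably in new respondents. A 5% test occasionally rejects by chance, so the result alone does not prove the item faulty, but review is warranted.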